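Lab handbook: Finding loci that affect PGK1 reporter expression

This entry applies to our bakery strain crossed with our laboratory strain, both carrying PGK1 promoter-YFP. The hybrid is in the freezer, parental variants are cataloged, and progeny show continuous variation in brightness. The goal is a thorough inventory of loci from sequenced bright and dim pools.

The usual approach, crossing once and sorting hard, misses loci because linked alleles with opposite effects mask each other.

1. Sporulate the hybrid, then complete two rounds of random mating and sporulation. Added crossovers expose and resolve hidden loci.
2. Keep these populations large and unselected, so that alleles are not lost.
3. Sort haploids last. When rushed, skip repeat sorts before meioses, since re-sorting mainly reinforces existing signals.
4. Compare locus counts against an identically sorted single-meiosis population, because outcomes elsewhere are mixed and our cross may not benefit.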